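**Handout: when nothing passes**

Three scans at an intensity of at least 100 is what one metabolomics program demands, by default, before keeping an ion. On some instruments, real but weak ions miss that mark, leaving too few related signals to establish a compound's mass. Disabling the filter recovers many.

Protein biochemists can lose real results too, by requiring each suspected member of a membrane complex to capture its partner in return. True partners often work only one way round, perhaps because of inaccessible tags. In both fields, one inflexible test removes a particular class of positives before other evidence is heard.

**Exercise**

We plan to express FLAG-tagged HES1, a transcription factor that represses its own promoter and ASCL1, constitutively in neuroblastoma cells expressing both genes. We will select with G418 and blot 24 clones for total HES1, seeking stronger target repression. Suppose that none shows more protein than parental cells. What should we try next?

**Solution**

Examine the rejects before changing the promoter. "More than parental" is our intensity filter or reciprocal capture, and clones in which added HES1 displaces native HES1 could fail it while working. We might rebuild a line that we already own.

For HES1 this is a suspicion. The precedent, itself thinly documented, is the clock repressor CRY1, whose stable expression can strengthen repression yet lower total protein, probably by suppressing both its own gene and its stabilizers.

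Remove the demand for increased total protein entirely, since lowering the bar would still exclude clones that went down. Reblot with anti-FLAG and retain every clone with full-length protein, however faint. Measure ASCL1 and native HES1 transcripts against empty-vector cells, and keep independent clones with reproducible repression. Rebuild only if none has both tagged protein and a target response.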